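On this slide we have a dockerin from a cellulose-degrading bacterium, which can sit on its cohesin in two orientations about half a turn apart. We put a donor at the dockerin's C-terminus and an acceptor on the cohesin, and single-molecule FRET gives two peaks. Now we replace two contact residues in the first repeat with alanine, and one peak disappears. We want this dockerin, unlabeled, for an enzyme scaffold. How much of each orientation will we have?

Answer "all one way," and you may have written off the majority orientation. That terminal dye can destabilize one pose, too little to remove its wild-type peak, but enough to erase it once two mildly disruptive alanines join in. Leave off the dye, and the pose can return.

So take the mutant itself, labeled and unlabeled, and pull both off cohesin with a force microscope. Sort the complete traces by each orientation's mechanical signature and count them. The comparison tells you what the dye did, and the unlabeled count answers our question.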